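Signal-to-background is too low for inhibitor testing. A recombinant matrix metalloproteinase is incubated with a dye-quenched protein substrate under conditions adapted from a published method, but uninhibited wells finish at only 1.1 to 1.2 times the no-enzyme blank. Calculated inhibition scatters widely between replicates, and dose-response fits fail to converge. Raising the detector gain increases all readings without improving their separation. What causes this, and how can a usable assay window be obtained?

Most likely, too little substrate is being cleaved to rise above its residual fluorescence. Gain amplifies both equally. Aim for at least threefold over blank while the reaction remains linear.

To identify the cause, run the enzyme against your substrate and DQ gelatin or a quenched MMP peptide, and digest your substrate fully with bacterial collagenase (trypsin for noncollagen proteins).

1. If only your substrate fails with the MMP, but digests well otherwise, turnover is too slow. This is common with collagens, and published conditions may not transfer between MMPs or species. For example, at 1 nM, active mouse MMP9 may read blank on human DQ collagen IV where human MMP9 works, so use gelatin or peptide for that enzyme. Otherwise, titrate enzyme from 1 to 100 nM and read for several hours at 37 °C, sealed.
2. If the MMP cleaves neither, suspect activation or buffer. Activate proenzyme with 1 mM APMA (a toxic mercurial) for the supplier's recommended time. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35, without EDTA or DTT. If that fails, replace the enzyme.
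3. If even full digestion gives little increase, the substrate is degraded or poorly quenched. Try a fresh lot at 5 to 25 µg/mL.

Fit blank-subtracted initial slopes, and confirm Z′ above 0.5 using 10 µM GM6001 as the inhibited control. If you need so much enzyme that it approaches your IC50 values, switch to gelatin or peptide for potency measurements.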